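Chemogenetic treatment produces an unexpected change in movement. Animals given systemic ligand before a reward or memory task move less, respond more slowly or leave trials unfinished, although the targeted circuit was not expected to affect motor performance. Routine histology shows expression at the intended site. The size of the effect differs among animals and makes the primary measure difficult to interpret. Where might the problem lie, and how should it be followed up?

The ligand itself is the first suspect, especially if it is CNO, which converts to clozapine and can sedate at around 5 to 10 mg/kg. The quickest test is ligand versus vehicle, counterbalanced, in an open field, using animals with and without the receptor.

1. If both groups slow down, the effect is off target. Find the lowest effective dose, typically 1 to 3 mg/kg CNO, or try deschloroclozapine at 0.01 to 0.1 mg/kg with the same controls.
2. If only expressing animals slow down, expression may extend farther than routine histology shows. Immunostain the tag through neighboring regions and the needle track, and compare spread with each animal's impairment. Smaller injections or tighter genetic targeting should help.
3. If expression is truly confined, the neurons may influence arousal or vigor, possibly through collaterals. Staining a receptor-fused tag can miss these branches, yet ligand acting at the soma can still alter their output, so check motor regions in matched controls expressing an unfused reporter. Infuse ligand at the intended terminal field, or use optogenetics during specific trial periods. With hM3Dq in cortex or hippocampus, also consider seizures.
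4. If vehicle also impairs performance relative to baseline, reduce any DMSO and habituate animals to injection.

For existing data, analyze accuracy on completed trials separately from omissions and latencies. Rotarod and free reward consumption help separate motor impairment from reduced motivation. Avoid simply excluding slow animals, since they may have the strongest expression.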